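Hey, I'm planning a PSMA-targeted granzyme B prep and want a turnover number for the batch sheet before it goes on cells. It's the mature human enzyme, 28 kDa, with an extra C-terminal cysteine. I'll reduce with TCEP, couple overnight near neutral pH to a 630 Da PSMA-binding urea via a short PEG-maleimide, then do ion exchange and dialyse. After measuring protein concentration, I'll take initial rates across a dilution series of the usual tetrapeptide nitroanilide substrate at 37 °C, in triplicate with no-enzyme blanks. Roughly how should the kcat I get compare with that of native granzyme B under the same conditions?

Expect about the same kcat as native granzyme B, within the usual scatter between preps, which is roughly a few tens of percent.

The natural question is whether the tag could obstruct or damage the enzyme. To obstruct it, the tag would have to cover the substrate cleft or disturb the free N-terminal isoleucine, which tucks into the protein to hold the active conformation. Yours goes on the end of the C-terminal helix, well away from both. A 630 Da ligand is only about 2% of the protein's mass, and on a short linker it has little reach to get in the way of a tetrapeptide.

The chemistry is gentle too. Near neutral pH, maleimide strongly prefers thiols and leaves the catalytic serine alone. The usual mild TCEP treatment frees an exposed terminal cysteine much more readily than it opens the structural disulfides of the folded protein. Ion exchange and dialysis then remove the leftover reagents.

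For the batch sheet, subtract the blanks, convert the slopes at 405 nm to nitroaniline concentration per second, and fit the Michaelis–Menten equation. Divide Vmax by the molar enzyme concentration, taking 1 µg/mL as about 35 nM, and record kcat in s⁻¹ along with the substrate, buffer and temperature. Km should also be close to the native value, so you can expect a normally active protease going onto your cells.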